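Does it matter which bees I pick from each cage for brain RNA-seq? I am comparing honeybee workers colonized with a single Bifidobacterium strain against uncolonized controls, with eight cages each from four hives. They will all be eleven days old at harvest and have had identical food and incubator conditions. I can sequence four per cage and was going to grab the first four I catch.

Yes, it matters. By day 8, equally old cagemates can be nurse-like or forager-like, even in darkness. This can involve around ten times more brain genes than microbiota does, so chance imbalance could fake or bury your effect. Classify first and sequence afterward.

Randomly harvest extra bees, adding hive nurses and pollen foragers as references. Weigh bodies and guts, score hypopharyngeal glands blind, and freeze the brains. Extract each unwashed, gutted abdomen in hexane for ten minutes, concentrate to about 100 µL, and run GC–MS. After dropping trace and sporadic peaks, convert hydrocarbons to proportions and cluster them (Euclidean distance, Ward's criterion). The references label the clusters, and forager-like bees should average lighter, with smaller glands.

By a preset rule, choose brains with states balanced between treatments, or use just the commoner state if the other is scarce. Fit expression ~ treatment + state + batch, with cage within hive random. The improvement has not been directly tested, so compare fits with and without state.

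Before selecting, test whether colonization shifts state, using a binomial mixed model on everything harvested from the cages. If it does, pick randomly and report both fits.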